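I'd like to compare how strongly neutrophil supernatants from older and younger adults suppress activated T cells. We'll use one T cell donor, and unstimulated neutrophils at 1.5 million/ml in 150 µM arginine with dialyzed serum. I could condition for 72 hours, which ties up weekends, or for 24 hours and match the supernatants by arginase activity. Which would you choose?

I'd start from what the shortcut assumes, which is that the amount of an enzyme can stand in for the time it has had to work. That fails when the biological effect requires a substrate to run low. It can even give the wrong sign, if the same sample holds a faster activity working the other way.

Your supernatants will hold both. Arginase removes arginine over days, but a small factor that promotes T cell division is out within minutes. At 24 hours you would mostly be comparing stimulation, and might call one age group "less suppressive" when its cells simply released more of that factor. Matching enzyme units wouldn't help, as stimulatory and fully suppressive supernatants can differ less than twofold in activity.

Give up the weekends. The length of conditioning decides which effect you see, with enhancement through the first day and suppression emerging at about 48 to 72 hours. Harvest everyone at 72 hours, at the same density, and record the arginine left. Split each donor's cells so that half have 1 mM nor-NOHA throughout, and compare the age groups on uninhibited counts as a fraction of inhibited counts, since the raw gap also grows with the stimulant. Pilot 48 hours as well, because if 72 abolishes division for everyone, you'll need the earlier point to see differences.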